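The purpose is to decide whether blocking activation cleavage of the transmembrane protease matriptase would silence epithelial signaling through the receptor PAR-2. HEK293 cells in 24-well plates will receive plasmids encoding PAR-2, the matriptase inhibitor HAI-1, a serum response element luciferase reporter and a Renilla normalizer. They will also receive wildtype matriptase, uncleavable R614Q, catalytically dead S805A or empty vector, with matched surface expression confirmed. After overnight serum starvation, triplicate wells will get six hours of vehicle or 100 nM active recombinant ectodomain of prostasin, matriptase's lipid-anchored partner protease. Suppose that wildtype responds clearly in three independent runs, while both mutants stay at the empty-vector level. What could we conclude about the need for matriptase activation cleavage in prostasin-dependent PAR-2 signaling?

R614Q prevents activation cleavage but leaves the catalytic triad intact, and matriptase zymogen has unusually high intrinsic activity. Unlike S805A, it is therefore a weak protease. Its failure to respond would show that this activity was insufficient in the assay, which leaves open whether it could suffice in epithelium.

Poor delivery of the mutants is an unlikely explanation, because surface expression is matched. Direct prostasin action on PAR-2, or a contribution from endogenous matriptase, is captured by the empty-vector wells. Neither undermines the comparison.

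The form of prostasin matters more. The soluble ectodomain can trigger conversion of wildtype matriptase through brief encounters, each leaving an activated enzyme. Native prostasin also acts as a non-catalytic cofactor for matriptase, and any such help to an uncleavable zymogen would require sustained association. Anchoring strongly favours this. For illustration, 100 molecules per square micrometre confined to a 10-nanometre layer amount to about 17 micromolar, over a hundred times the soluble dose, before any gain from orientation or clustering. The ectodomain could thus activate wildtype while barely supporting the zymogen.

Weak activity in an anchored complex could then go a long way. PAR-2 shares the membrane, its cleavage is irreversible, and downstream signaling amplifies it. HAI-1 also restrains cleaved matriptase much more effectively than zymogen, narrowing their functional difference. There is consequently a substantial risk that R614Q would appear silent here yet signal alongside anchored prostasin.

The result would establish only that cleavage is needed for a detectable response to soluble prostasin under these conditions. It would not show that blocking cleavage silences epithelial signaling. Before making that decision, repeat the four-way comparison with and without coexpressed full-length, lipid-anchored prostasin. A prostasin-dependent R614Q signal above both S805A and empty vector would show that signaling can persist without activation cleavage.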